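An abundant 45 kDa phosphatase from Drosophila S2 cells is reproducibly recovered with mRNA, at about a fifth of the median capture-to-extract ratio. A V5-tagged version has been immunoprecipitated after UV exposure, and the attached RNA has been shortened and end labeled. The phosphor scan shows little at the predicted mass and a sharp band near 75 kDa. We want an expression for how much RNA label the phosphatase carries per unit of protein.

The telling detail is poor capture combined with sharp labeling at the wrong size. Capture averages over all copies, so it cannot separate uniformly weak binding from strong binding by a few.

Let species i contain n_i molecules, of which a fraction b_i is bound to RNA. With crosslinking efficiency c_i and labeling efficiency e_i, its background-subtracted radioactivity R_i is proportional to n_i × b_i × c_i × e_i. Its unsaturated tag signal T_i is proportional to n_i. Hence:

S_i = R_i / T_i ∝ b_i × c_i × e_i.

If the labeled species is a fraction f of recovered protein, dividing by total tag gives f × S_i. For f = 0.05, that is twentyfold too low. Measuring only the main band misses this species altogether. The procedure follows from these terms.

1. R and T must describe the same species. Scan the entire membrane, probe it for V5, include long exposures, and pair bands at every size. Unpaired label may be a partner's.

2. Both must be specific. Use 1 M NaCl washes, a known binder, a no-UV sample and untagged cells, which should lack both signals.

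3. Crosslinking can itself alter mobility. A V5 band present without UV excludes that explanation. Otherwise, titrate RNase and consider an adduct or crosslinked partner.

4. Nothing in S says when a species arose, and neither does presence without UV. Before claiming a subpopulation, exclude cleavage after lysis using lysate incubation, protease inhibitors or a tag at the opposite end, especially for faster bands.

5. Compute S for each species, taking cellular proportions from the input because purification can alter f. Since S includes e, a value near zero does not establish that b is zero.

6. If a condition raises capture, check that the minor form's R and T rise together.

The pattern has so far rested on one protein, so establish your band's identity by denaturing repurification and mass spectrometry.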